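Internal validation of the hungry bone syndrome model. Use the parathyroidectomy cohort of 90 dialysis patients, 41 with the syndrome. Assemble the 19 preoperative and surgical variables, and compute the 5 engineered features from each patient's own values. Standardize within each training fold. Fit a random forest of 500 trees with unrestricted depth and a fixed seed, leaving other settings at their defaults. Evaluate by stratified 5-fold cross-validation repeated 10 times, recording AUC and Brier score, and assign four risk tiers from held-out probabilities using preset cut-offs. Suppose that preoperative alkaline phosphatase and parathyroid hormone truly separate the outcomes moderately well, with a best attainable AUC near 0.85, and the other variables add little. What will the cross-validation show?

Each fold trains on 72 patients, about 33 with the syndrome, and tests on 18. That is enough to learn two reasonably strong predictors. Your engineered features use only each patient's own values and scaling stays within folds, so neither leaks information.

The main cost is dilution by weak variables. With 24 features, the default offers about four or five per split, so ALP or PTH is available roughly a third of the time, and useful signal appears more often if engineered features contain them. Over several levels, most trees will meet that signal. Unrestricted trees will fit noise too, but averaging 500 limits the damage. Erasing the discrimination would take far weaker predictors or many more irrelevant ones, so I expect a loss of only a few hundredths of AUC.

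Patients also run short when divided into four tiers. An average of 22 per tier leaves observed rates uncertain by roughly 20 percentage points, and the forest's tendency to pull probabilities towards the middle may thin the outer tiers. This blurs neighbouring tiers but should preserve the overall gradient.

Expect a cross-validated AUC of roughly 0.80, probably between 0.75 and 0.85, and a Brier score around 0.17 to 0.20, against 0.25 for predicting prevalence alone. Individual folds will swing from roughly 0.6 to 0.95. The ten repeats will steady the mean, but cohort sampling still leaves about ±0.09 of uncertainty, so a lucky sample could exceed 0.85. The procedure should give a fair internal estimate, showing useful discrimination a little below the attainable ceiling and broadly rising risk across tiers.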